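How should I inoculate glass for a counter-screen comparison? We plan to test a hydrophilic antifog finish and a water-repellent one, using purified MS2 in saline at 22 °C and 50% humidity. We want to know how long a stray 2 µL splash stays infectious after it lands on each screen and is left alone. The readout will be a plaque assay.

Best answer: Your liquid will flatten on one finish and stand up on the other, leaving different amounts of virus per wetted area. Since denser residues stay infectious longer, this tends to favour survival on the repellent surface. It misleads people who want to compare materials apart from spreading, because they take a difference in shape for a difference in chemistry.

You, however, are asking about a splash left where it lands. Real splashes will bead or spread on those screens too, so that behaviour is part of the effect you want to measure.

Use identical 2 µL drops from one stock and let them take their own shape. Report the density on each finish, and sample both down to the same detection limit.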